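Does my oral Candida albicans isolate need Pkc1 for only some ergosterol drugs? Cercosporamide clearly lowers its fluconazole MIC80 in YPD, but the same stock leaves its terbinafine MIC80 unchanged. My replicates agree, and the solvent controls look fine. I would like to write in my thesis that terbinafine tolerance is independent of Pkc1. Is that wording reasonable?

**Best answer:** Repeat the terbinafine plates with staurosporine before writing that. Your fluconazole result shows that the stock is active, but compatibility has to be established drug by drug, even within the ergosterol pathway.

Cercosporamide can give a false negative with terbinafine. Genetic impairment of Pkc1 sensitizes cells to this drug, yet cercosporamide reportedly makes hypersensitive mutants resistant. The reason is unsettled, and the evidence across isolates is thin. Look at your inhibitory terbinafine wells: better growth with cercosporamide signals antagonism. Rescue of a hypersensitive strain would also make your negative uninformative.

For the repeat, find the highest staurosporine dose that preserves roughly 90% growth, using doublings from about 5 to 1,000 ng/mL. Run terbinafine with and without it, including concentrations that alone inhibit by less than half. Read OD600 after 48 hours at 30°C, subtract blanks, and divide each series by its own terbinafine-free control.

If MIC80 drops, write that the result "supports Pkc1 involvement." Staurosporine hits other kinases too, so a firmer claim needs genetics in your isolate.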